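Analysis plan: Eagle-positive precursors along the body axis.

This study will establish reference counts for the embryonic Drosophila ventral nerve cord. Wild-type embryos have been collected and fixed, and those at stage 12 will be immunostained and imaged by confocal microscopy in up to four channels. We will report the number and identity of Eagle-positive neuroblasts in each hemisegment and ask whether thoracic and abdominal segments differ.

Identities will be assigned from marker combinations, with position as supporting evidence. The traditional list of NB2-4, NB3-3, NB6-4 and NB7-3 omits a fifth thoracic cell, provisionally NB3-4, which occupies the site held by NB3-3 in the abdomen. Scoring against that list would lose a fifth of the thoracic cells and misname NB3-3.

1. We will stain for Eagle, Msh (Drop), Engrailed and Deadpan, using Deadpan to separate neuroblasts from progeny. Msh will be retained if a channel is lost, because it distinguishes the two row-three neighbours.
2. We will include only stage 12 embryos with completed delamination, since thoracic NB6-4 and NB7-3 die around stages 13 to 15. Gnathal and terminal segments have different arrays and will be excluded.
3. Posterior cells expressing Eagle and Engrailed will be entered as NB6-4 and NB7-3. Abdominal NB6-4 will be counted but flagged as a glioblast.
4. Among the remaining three thoracic or two abdominal cells, the Msh-negative one will be entered as NB3-3.
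5. The Msh-positive cell directly medial to thoracic NB3-3 will be entered as NB3-4, and the Msh-positive cell anterolateral to NB3-3 as NB2-4.
6. Parallel stains will check for Ems in NB3-3 and for Eyeless in NB3-4 but not NB3-3.
7. Each embryo's abdomen will serve as its control and should contain no Eagle-positive, Msh-positive neuroblast medial to NB3-3.

We expect four cells per abdominal hemisegment and five per thoracic hemisegment, making thirty across T1 to T3. A thoracic count of four will prompt a search for a missed or merged nucleus. No fifth cell will be rejected before its markers are examined.

The evidence for NB3-4 is narrow and its detection rate is unknown, so we will estimate that rate by manual scoring. Because maps use the name differently, every table will give markers beside names.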